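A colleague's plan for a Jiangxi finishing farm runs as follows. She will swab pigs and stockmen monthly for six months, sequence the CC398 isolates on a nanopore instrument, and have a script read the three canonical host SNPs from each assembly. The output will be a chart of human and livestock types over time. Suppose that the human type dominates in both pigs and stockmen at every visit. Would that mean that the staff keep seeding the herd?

The script's labels come from three positions that distinguish the classic European and North American livestock branch from the rest of CC398. Everything off that branch is called human, whether the bases are read by PCR or from an assembly. In China, most livestock isolates, including pig MRSA, get this call, and most of them belong to a separate, mainly animal clade. A herd carrying that clade could produce the supposed chart with no seeding by staff, and monthly repeats would simply repeat the label.

The result would therefore mean only that the dominant strains lie outside the classic livestock clade. I recommend these changes, which use the genomes she already plans to collect.

1. Relabel the chart "classic livestock clade" and "other CC398".
2. Run the script on independent local genomes of known animal origin. The regional clade is known from genomes available by 2019, so its present frequency in the area needs checking.
3. Screen all assemblies for scn, chp, sak and tet(L). A human call with an incomplete immune evasion cluster and tet(L) suggests the regional clade or a similar one. A complete cluster fits spillover from people better. Use this as support, because other farm lineages carry tet(L) and other hospital lineages can lack the immune evasion genes.
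4. Most importantly, build a recombination-masked tree from the farm isolates, classic livestock references, and regional animal and human genomes. Include methicillin-susceptible isolates, which make up most of the regional clade.
5. Map host and gene content onto the tree, and see whether the farm isolates join the regional clade, the hospital clade or another group.

If pigs and stockmen both fall in the regional clade, she should report that they share a mostly animal lineage, without stating who passed it to whom. I approve the sampling, with source assignment to follow the tree.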